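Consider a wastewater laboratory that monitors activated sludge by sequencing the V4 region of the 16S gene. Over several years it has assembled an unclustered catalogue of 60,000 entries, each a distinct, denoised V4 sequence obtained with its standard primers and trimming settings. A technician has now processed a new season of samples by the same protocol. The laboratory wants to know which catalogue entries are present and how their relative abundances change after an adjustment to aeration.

The catalogue entries cover exactly the same bases as the new reads. This determines whether a perfect match identifies a single entry.

Matching becomes ambiguous when references extend beyond the sequenced region. A large unclustered collection of full-length genes contains many close relatives, and two that differ only in unread positions give identical amplicons. In Greengenes, expect V4 to distinguish only about a fifth of entries, and six regions covering most of the gene only about two fifths. The rates vary with the primers and database, so such work calls for grouping the references by their predicted reads and counting those left alone.

Here the references have no unread positions. Each is a distinct V4 sequence, so any two must differ within the region being compared. The size of the catalogue does not alter this, and standard exact matching is appropriate.

1. Remove primers and apply the trimming and quality settings used for the catalogue.
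2. Denoise the reads, merge the pairs and remove chimeras.
3. Examine the blanks for contaminants and the positive control for processing errors.
4. Match each resulting variant to the catalogue, requiring identity over the full length of both sequences.
5. Give unmatched variants new identifiers and retain them in the table.
6. Sum the reads for each entry in each sample, and divide by the sample's total retained reads to obtain relative abundance.
7. Compare samples from before and after the aeration change, using an analysis suited to compositional data and repeated sampling.

Each match can be reported under its single catalogue identifier. No additional amplicons or correction for shared matches are needed. The results describe V4 variants, each of which may occur in several organisms, and those variants are the units that the laboratory set out to follow.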